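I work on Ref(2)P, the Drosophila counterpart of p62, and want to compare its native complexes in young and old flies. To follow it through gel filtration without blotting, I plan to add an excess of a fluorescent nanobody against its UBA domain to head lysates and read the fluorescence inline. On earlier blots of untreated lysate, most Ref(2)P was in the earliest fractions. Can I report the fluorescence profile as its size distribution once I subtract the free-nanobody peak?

First check that your label leaves the complexes intact. With mammalian p62, a UBA nanobody can break up oligomers despite an intact PB1 domain, shifting the protein much later, near an assembly-defective PB1 mutant. Your probe could therefore create the small species it reports. The evidence covers one nanobody, so treat this as a possibility to test in flies.

Split a lysate and add either buffer or increasing nanobody, reaching an excess over Ref(2)P with free probe well above its Kd. Run the probe alone too. Mark the late position with a Ref(2)P PB1 mutant verified to be assembly-defective, since globular standards mislead for partly disordered proteins. Collect from the void through the free probe and blot every fraction with an independent antibody.

If full-length Ref(2)P moves from the early fractions toward the mutant, the probe is disrupting its complexes. Disappearance or fragments would suggest precipitation or proteolysis instead. Use the fluorescence profile only if the blots match with and without probe at both ages. Otherwise, blot untreated lysates or find another binder.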